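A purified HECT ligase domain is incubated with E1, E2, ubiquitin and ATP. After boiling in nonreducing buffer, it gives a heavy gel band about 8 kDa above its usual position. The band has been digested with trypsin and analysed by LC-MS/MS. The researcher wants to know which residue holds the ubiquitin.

Trypsin leaves diglycine on the attachment residue, so a peptide of unmodified mass M appears at m/z = (M + 114.0429 + 1.00728z)/z. Its signal scales with starting amount multiplied by the fraction surviving each step. Abundant thioesters and oxyesters can therefore remain detectable despite heavy losses. Search cysteine, serine and threonine as well as lysine.

Those fractions are unmeasured, so process a ubiquitin-charged E2 and its active-site serine mutant identically to check survival. With little starting material, survival must rise: denature in SDS at room temperature and consider brief digestion at pH 5.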